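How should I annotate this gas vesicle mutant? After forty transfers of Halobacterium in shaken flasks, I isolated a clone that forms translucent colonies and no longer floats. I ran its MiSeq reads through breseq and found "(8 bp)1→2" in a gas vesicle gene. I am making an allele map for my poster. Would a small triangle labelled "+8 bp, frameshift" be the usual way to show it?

Best answer: Label it "probable insertion sequence" for now. Halobacterium's mobile elements often duplicate about 8–11 bases when inserting, and breseq can report that repeat while omitting the entire element between the copies. Your triangle could represent a kilobase or more.

Check whether clipped reads from the two flanks enter opposite ends of an element, or amplify across the site alongside the ancestor, allowing extension for several kilobases. An insertion usually adds 0.5–2 kb, whereas eight bases barely shift the band. Both are possible, and the table alone cannot decide.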